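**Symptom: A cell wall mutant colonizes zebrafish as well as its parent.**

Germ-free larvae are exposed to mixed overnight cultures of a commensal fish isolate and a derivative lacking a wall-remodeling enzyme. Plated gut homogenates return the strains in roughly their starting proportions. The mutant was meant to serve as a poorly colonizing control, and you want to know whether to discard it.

Dosing from overnight cultures is standard, but some wall mutants look normal in stationary phase, which can conceal a large colonization defect. Before discarding the strain, image it during and after growth. Repeat the competition with both strains exponential, alongside one with both stationary, matching viable doses by plating. Divide each larva's mutant-to-parent ratio by its own inoculum's ratio, and compare log values between groups. A gap means the defect depends on starting phase. Support for this effect is slim and comes from mice, so let this comparison decide for fish.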